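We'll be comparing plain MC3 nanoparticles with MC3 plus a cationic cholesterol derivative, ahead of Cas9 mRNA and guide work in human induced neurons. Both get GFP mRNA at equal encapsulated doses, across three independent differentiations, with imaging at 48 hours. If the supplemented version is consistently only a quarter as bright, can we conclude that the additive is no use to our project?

The usual objection would be batch variation, but a consistent gap across three differentiations answers that.

What concerns me is that the ingredient is judged with a load it won't carry in practice. A change that hinders transport of one molecule can help with another of a different size, so the verdict may hold only for the molecule tested.

You would know that the additive lowers expression from a short mRNA. You wouldn't know how it affects a long Cas9 message and a small guide that must work together, so you might throw out an improvement.

A fourfold GFP deficit doesn't rule out the better editor in human neurons. Such reversals probably reflect RNA packaging, protection or release, and their frequency is unknown, so either version could win.

Make both with equal masses of Cas9 mRNA and modified guide. Treat at least three wells each at 125 ng total RNA per 20,000 cells in 100 µL, plus a reduced dose, and sequence about two weeks later. Judge the additive on those indels, and if the gap falls within batch variation, let toxicity and cost decide.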